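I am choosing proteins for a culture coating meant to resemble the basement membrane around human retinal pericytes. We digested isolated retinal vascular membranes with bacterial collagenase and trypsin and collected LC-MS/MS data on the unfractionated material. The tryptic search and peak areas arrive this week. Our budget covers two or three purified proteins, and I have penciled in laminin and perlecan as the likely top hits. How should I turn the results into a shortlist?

Budget for collagen IV alongside laminin, and rank protein families before ordering. You might expect collagenase to push collagen IV far down your results because the resulting helical fragments are missed by tryptic searching. With the whole digest retained, however, it usually contributes around a sixth of retinal vascular matrix signal, probably through its resistant NC1 domains.

First, confirm that the membranes dissolved completely and that nobody discarded the collagenase supernatant. Next, remove cellular proteins from the table. Sum the chains within each family and calculate 100 × family area / total matrix area.

Before trusting that ranking, look for collagen IV well ahead of nidogen 1, with about twice as much α1 signal as α2. If it trails, review solubilization and NC1 peptide intensities before dropping it from the coating. The evidence behind these expectations is limited, so check consistency across your replicates.

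Use the leading families as your shortlist, but optimize coating proportions in culture. Peak area shares are not mass fractions and may underrepresent collagen.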